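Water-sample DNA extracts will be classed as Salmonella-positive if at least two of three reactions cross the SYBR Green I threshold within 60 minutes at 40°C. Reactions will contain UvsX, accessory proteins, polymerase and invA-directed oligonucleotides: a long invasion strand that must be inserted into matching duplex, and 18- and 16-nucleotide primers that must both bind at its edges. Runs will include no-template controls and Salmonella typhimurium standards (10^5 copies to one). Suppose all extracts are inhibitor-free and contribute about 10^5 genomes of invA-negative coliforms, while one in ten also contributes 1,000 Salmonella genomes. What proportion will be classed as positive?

Amplification requires the long strand to invade a homologous duplex and both primers to bind at the exposed edges. The primers are too short for efficient UvsX loading, so they cannot open genomic DNA themselves. Although 40°C permits some mismatched pairing, a false product would need all three sequences to match adjacent sites, which is very unlikely in invA-negative coliforms, even at 10^5 genomes. By contrast, 1,000 Salmonella genomes should cross the threshold comfortably within 60 minutes in all three reactions. With flat no-template controls and standards amplifying at that level, about 10% of extracts will be classed as positive, namely those containing Salmonella.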